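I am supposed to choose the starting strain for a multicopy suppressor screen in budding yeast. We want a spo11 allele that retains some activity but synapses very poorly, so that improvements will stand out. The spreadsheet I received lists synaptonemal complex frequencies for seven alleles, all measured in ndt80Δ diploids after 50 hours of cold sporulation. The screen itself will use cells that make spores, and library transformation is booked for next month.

My choice depends on a ranking this spreadsheet cannot supply. Extended arrest can lift a nearly asynaptic allele toward the top while leaving another at the bottom, so I might discard our best candidate.

Before choosing, I will reassess all seven in NDT80 diploids at the screening temperature. Pilot time courses will identify each prophase peak. There I will pick at least 100 nuclei by Red1 staining and calculate the proportion containing multiple Zip1 lines. An allele that stays low but detectable at neighboring times goes into the screen.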